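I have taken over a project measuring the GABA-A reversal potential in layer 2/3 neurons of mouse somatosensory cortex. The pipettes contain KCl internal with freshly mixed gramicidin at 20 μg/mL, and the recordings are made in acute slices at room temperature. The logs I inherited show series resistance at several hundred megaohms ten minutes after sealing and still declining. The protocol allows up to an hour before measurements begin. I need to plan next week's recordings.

Calling these patches failures at ten minutes would throw away cells that may be perforating normally. I would use that deadline for blind recordings in living mouse cortex with warm, fresh gramicidin at 80 μg/mL. There, good patches open quickly, those still above 100 MΩ reportedly never become useful, and waiting eats into a short session with the animal.

My cells are in cool slices with a quarter of that concentration. Gradual access over 30–60 minutes is ordinary in slice work, so I will keep the hour and book the rig accordingly.

After each seal, I will apply a −10 mV step every few minutes and estimate series resistance in MΩ as 10 divided by the peak transient in nA. I will begin once it is stable and meets the project's acceptance limit. I will drop a cell if the seal deteriorates, if access is still poor after the hour, or if the reversal potential jumps toward 0 mV and stays there, which would mean pipette chloride has entered.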